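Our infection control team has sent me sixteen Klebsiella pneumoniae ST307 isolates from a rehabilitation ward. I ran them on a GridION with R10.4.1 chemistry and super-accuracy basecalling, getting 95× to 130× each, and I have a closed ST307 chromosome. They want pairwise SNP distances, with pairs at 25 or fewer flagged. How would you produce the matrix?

I would map to that chromosome and let two callers nominate sites. Clair3 alone can mistake true SNPs for heterozygous ones and quietly omit them. Omission in some carriers invents differences. Omission in all carriers shrinks distances, even if you recount every reported position.

1. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. Run BCFtools on the same BAM files.
2. Begin with a frequency cutoff of 0.8, and set quality cutoffs from each program's score distribution.
3. Genotype all sixteen from base counts at the union of sites, writing N wherever a clear majority on both strands is lacking.
4. Inspect conflicts with the haploid option off. Reinstate only calls that BCFtools and the reads uphold, because keeping every heterozygous call worsens accuracy.
5. Preserve repeats with unique alignments and ordinary coverage, since blanket masking costs real SNPs.
6. If you use Gubbins, compare what it strips from each call set.

Steps 3 and 4 are reasoned rather than benchmarked. Recheck pairs near 25 using polished assemblies, but these can add false sites too, so validate both approaches against Illumina on a subset.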